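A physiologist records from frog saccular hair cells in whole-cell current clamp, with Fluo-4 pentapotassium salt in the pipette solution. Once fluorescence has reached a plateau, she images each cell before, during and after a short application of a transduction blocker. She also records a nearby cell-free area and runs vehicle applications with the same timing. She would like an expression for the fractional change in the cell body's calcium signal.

Write the mean intensity over the soma as F = B + C + T, where B is background, C is cytosolic fluorescence and T comes from any dye enclosed in organelles. If the blocker scales C by r, the background-subtracted ratio is

R = (rC + T)/(C + T).

Any T pulls R toward 1. That matters after AM-ester loading, when membrane-permeant dye appears to collect in organelles of the apical soma and remains bright without transduction. One then measures only the basal half of the cell.

Here the indicator entered through the pipette as a charged salt, which does not readily cross organelle membranes. T is negligible, so R reduces to r, and the ordinary whole-soma measurement applies:

r = (F during − B)/(F before − B).

She should outline the entire cell body without the bundle or pipette, keep that outline for every frame, and report r − 1 as ΔF/F₀. Vehicle runs reveal bleaching or drift, and washout tests reversibility. The result describes fluorescence, and converting it to concentration would require calibration.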